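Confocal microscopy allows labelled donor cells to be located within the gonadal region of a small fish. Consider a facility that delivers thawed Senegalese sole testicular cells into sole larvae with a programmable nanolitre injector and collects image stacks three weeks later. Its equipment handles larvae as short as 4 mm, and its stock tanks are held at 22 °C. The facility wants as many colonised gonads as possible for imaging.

The usual approach is to inject the smallest manageable larvae to avoid rejection, but this can forfeit over half the colonised gonads, however precise the injector. Instead, examine larvae daily and inject as metamorphosis begins, at about 5.2 mm and 10 days after hatching at this temperature. Accept early eye migration and exclude fully settled fish. Expect colonisation in roughly a quarter, falling to around a tenth or less in younger or older recipients. Because the optimum is only loosely established, check neighbouring ages in your own stock.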